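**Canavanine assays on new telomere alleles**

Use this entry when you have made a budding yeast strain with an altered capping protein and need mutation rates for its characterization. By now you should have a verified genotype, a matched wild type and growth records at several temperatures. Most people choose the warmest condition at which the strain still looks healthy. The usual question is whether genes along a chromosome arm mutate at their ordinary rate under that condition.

1. **Plan for effects far inside the arm, however healthy the strain looks.** A small share of cells can carry over 70 kb of easily mutated single-stranded DNA without slowing the culture. Allow for about a sevenfold rise at 30 kb, fourfold at 50 kb, twofold at 70 kb and none by around 90 kb.

2. **Image Ddc1 foci.** They reveal checkpoint signaling that growth records miss.

3. **Delete native CAN1 and build a series of insertions, including one past 90 kb.** The guide values come from just one allele and arm, so each new allele, arm or temperature needs calibration. Bulk DNA assays can overlook the rare long tracts.

4. **Keep stocks at 23°C, grow cultures semi-permissively, and select at 23°C.** This confines uncapping to the growth period being measured.

5. **Grow twelve or more cultures per strain.** Jackpots make counts noisy, and twofold effects need extra cultures. Convert mutant frequency f and final cell number N into rate μ by iterating μ = f/ln(Nμ). Compare medians with 95% confidence intervals.

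6. **Link ADE2 to reporters beyond the last essential gene.** Losing the arm there also gives resistance. On low adenine, losses are red and CAN1 mutations are white.

7. **Repeat without REV3.** The extra mutations should disappear, because they depend on translesion synthesis across damaged single strands.

8. **Irradiate a sample with about 45 J/m² of ultraviolet light.** A long exposed tract lets two linked reporters mutate together. Look for doubles specific to the capping mutant, and sequence them for changes at pyrimidines of the unresected strand.

9. **Inspect the region for inverted repeats.** Once exposed, copies of around 300 bp can pair across 30 kb and cause rearrangements. Nearby copies can do so at roughly 75% identity, though probably not at 65%.

10. **Report the result as reach in surviving cells.** Selection cannot tell you the length of a typical tract.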